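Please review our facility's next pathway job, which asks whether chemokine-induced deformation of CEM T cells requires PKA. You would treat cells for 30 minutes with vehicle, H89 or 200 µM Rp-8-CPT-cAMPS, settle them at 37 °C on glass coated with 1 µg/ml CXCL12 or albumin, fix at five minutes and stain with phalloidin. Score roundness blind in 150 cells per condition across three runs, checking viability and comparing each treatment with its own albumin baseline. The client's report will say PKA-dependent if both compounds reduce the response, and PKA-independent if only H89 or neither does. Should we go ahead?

I am fairly comfortable with the shape assay. Five minutes on CXCL12 at 37 °C is a plausible window for deformation, and blind scoring across three runs should reveal a substantial effect. A drug might round cells by poisoning them or altering their resting shape, but the viability checks and matched albumin baselines largely cover that.

H89 also inhibits other kinases, including ROCK, so I would not trust its effect alone. Rp-8-CPT-cAMPS acts at PKA's regulatory subunits, making a shared off-target effect unlikely. If both reduce deformation, I can support the dependent verdict.

The other verdict troubles me. If only H89 works, it might be acting through another kinase, but I would see exactly the same thing if PKA were required and the Rp compound had failed to inhibit it. That compound must enter cells and compete with their cAMP, and 200 µM outside for 30 minutes does not guarantee enough inside. Likewise, no effect from either drug could mean that PKA is dispensable or that it remained active. I cannot say that inadequate inhibition is likely, but nothing in roundness or viability would expose it, and three runs would simply repeat it. I need evidence from these cells that the kinase was suppressed when they were deforming.

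I would go ahead with one addition, a blot for VASP Ser157 phosphorylation in parallel cells given the same pretreatments and five minutes on each coating, including a modest forskolin challenge with and without each inhibitor to ensure a measurable PKA signal. I would also amend the reporting rule so that PKA-independent requires deformation to persist while the Rp compound clearly suppresses that signal, including any rise on CXCL12. If suppression cannot be shown, the client's report should say inconclusive.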